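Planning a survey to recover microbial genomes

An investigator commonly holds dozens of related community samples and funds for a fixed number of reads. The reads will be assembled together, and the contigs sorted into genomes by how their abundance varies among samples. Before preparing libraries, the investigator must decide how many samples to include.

A contig's reads are random draws whose expected number depends on its length, its genome's abundance and the sample's depth. Each added sample supplies another contrast but thins every count. Near zero, noise and pseudocounts distort the log coverages that CONCOCT models as Gaussian, so sequencing everything can worsen the bins.

For a coverage-based binner, choose fewer, contrasting samples and keep their coverages separate. With 120× in total, start with 10–20 samples, accepting that transient organisms may be missed.

For many samples at 1–2×, fit a multinomial mixture to the counts x_ij for contig i in sample j. Alternate between memberships q_ik ∝ π_k ∏_j a_kj^x_ij, genome weights π_k ∝ Σ_i q_ik and sample proportions a_kj ∝ Σ_i q_ik x_ij, normalizing each, until convergence. Choose the number of genomes by BIC. This model benefits from extra samples, though genomes that vary proportionally remain hard to separate.

Findings vary among laboratories, and newer binners may suffer less. Simulate several splits of your budget and compare precision, recall and adjusted Rand index.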